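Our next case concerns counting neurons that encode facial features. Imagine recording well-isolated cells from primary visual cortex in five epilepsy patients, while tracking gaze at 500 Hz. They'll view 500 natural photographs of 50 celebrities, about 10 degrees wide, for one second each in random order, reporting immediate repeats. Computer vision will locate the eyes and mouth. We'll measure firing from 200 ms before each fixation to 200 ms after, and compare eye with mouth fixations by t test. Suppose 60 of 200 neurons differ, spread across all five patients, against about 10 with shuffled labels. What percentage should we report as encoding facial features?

A neuron in primary visual cortex responds to contrast, orientation and spatial frequency within a small patch of the visual field. On a photograph 10 degrees wide, shifting gaze from an eye to the mouth moves the image by roughly a few degrees, more than the width of a typical central receptive field. The neuron therefore receives a different stimulus, and unless its field lies at the centre of gaze, it may be viewing neither feature.

Brightness differences could contribute, but equalizing mean luminance would leave the larger problem of local contrast and edge structure. Because faces share a layout, a field might repeatedly land on an eyebrow during eye fixations and on smooth skin during mouth fixations. Such differences can change firing severalfold and do not average away across 50 celebrities. With no facial feature coding at all, ordinary visual tuning could readily produce 60 significant cells across all five patients.

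Timing adds another source of differences. The window includes the previous fixation and the saccade, and whichever feature is viewed first may collect more of the image-onset response. Shuffling labels destroys these associations along with the visual ones. The excess over about 10 cells therefore shows that the firing differences are real, without identifying their cause.

No percentage should be reported as encoding facial features from this analysis, including the 25% obtained by subtracting chance. The supported statement is that 30% of neurons fired differently around eye and mouth fixations, against 5% with shuffled labels, most probably because of ordinary retinotopic responses to local image structure. A stronger claim would require mapping each receptive field and showing that feature identity predicts firing beyond local image content, saccade properties and time since onset, ideally with matched non-face controls. Little selectivity would be expected to survive in primary visual cortex.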